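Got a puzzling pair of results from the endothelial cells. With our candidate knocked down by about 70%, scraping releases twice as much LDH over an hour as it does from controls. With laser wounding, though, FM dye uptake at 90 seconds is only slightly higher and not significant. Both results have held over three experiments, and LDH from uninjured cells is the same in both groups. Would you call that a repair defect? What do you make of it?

I wouldn't call it a repair defect yet. You have a reproducible increase in damage after scraping, but LDH reflects how many cells were injured, how badly, and whether they later died, as well as how quickly they resealed.

My first bet is that the knockdown cells tear more easily or come off differently. Altered adhesion, junctions or cortical stiffness would change the injury a scraper inflicts, while a laser largely bypasses those properties. Normal baseline LDH doesn't exclude this. Next is delayed death after successful sealing, which a 90 second recording would miss. A real repair defect is also possible if the remaining 30% of protein copes with small laser wounds but not large tears. Look at the confidence interval on the FM result too, as three experiments may not exclude a modest effect.

The most useful experiment separates wounding from repair. Scrape in fixable 10 kDa fluorescein dextran at about 2 mg/ml, allow five to ten minutes at 37°C with calcium, then wash and add propidium iodide. Cells with dextran alone were wounded and resealed, while those with propidium iodide remain open. Collect the floating cells as well, or you will lose much of the effect. More wounded cells with the same proportion resealing suggests fragility, whereas a smaller proportion resealing supports defective repair, although bigger tears could also cause that.

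Alongside, sample LDH at 5, 15 and 60 minutes, spinning out cells and normalising to total lysate LDH for each group. A gap that opens late suggests delayed death. If it remains ambiguous, try stronger laser wounds recorded for five minutes, with a calcium-free control to show that the assay detects failure.

Confirm with a rescue or second knockdown reagent, and meanwhile describe it as increased susceptibility to mechanical injury.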